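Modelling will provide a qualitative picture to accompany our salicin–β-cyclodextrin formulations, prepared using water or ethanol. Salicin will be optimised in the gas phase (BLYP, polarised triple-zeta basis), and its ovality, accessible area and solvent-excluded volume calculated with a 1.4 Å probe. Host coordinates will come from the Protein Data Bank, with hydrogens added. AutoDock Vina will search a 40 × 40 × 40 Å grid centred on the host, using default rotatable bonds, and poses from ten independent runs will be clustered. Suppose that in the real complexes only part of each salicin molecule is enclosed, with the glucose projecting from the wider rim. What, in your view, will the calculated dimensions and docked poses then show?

The telling comparison is between salicin's length and the depth of the cavity. β-Cyclodextrin is roughly 8 Å deep and 6–6.5 Å wide inside, enclosing about 260 Å³. Salicin's solvent-excluded volume should be of similar size, roughly 220–250 Å³, which alone might suggest complete enclosure. However, its two linked rings make it roughly 10–12 Å long, and its ovality will be clearly above one. The dimensions should therefore show an aromatic end that fits and a whole molecule that does not.

Gas-phase optimisation could favour a compact conformer with internal hydrogen bonds that solvent would disrupt. To change the picture, though, it would have to shorten salicin by several ångströms without making it too wide to enter, and folding two rings together cannot do that. Vina also resamples the rotatable bonds, so the starting conformation has little influence. The grid covers both rims with ample room for a protruding guest.

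The docked poses should accordingly show partial inclusion, most likely clustering with the hydroxymethylphenyl ring in the cavity and the glucose at or beyond the wider rim, near the secondary hydroxyls. Some reversed poses may score similarly, because Vina's approximate scoring separates orientations less well than it judges steric fit. The same model will serve for both formulations, since it does not distinguish water from ethanol. As a qualitative illustration of a partly enclosed guest, it should agree with the real complexes.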